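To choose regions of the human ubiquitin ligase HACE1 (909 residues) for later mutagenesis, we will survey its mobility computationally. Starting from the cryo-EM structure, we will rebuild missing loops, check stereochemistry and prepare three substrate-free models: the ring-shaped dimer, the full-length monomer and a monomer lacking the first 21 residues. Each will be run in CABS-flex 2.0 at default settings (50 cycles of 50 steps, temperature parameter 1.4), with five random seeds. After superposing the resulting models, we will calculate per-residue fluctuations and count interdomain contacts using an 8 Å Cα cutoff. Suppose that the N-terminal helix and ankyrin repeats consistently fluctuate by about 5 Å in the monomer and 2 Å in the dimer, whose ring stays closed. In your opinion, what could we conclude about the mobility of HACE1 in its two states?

CABS-flex omits explicit water and most atomic detail, and its defaults restrain structured regions near their starting geometry. The amplitudes are therefore approximate, and the closed ring says little about rare opening. Could these simplifications invent the contrast? That is unlikely, because both states receive the same treatment, the difference persists across seeds, and freeing a region from its dimer contacts should loosen it. Choosing mutation sites requires only this relative ranking.

The models predict that the N-terminal helix and ankyrin repeats are mobile in the monomer and constrained in the dimer, at about 5 Å versus 2 Å. These regions, especially their contacts across the dimer interface, are sensible mutagenesis targets.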